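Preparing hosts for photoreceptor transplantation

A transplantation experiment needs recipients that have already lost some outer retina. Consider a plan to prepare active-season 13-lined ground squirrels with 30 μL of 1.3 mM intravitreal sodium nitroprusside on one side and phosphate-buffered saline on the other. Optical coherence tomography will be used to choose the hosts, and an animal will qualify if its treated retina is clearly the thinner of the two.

This rule can reject well-lesioned hosts. Under these conditions the saline-injected eye is also injured in about one animal in two, sometimes as severely as its partner, so two matching retinas may both have degenerated. How the injury arises on the second side remains unresolved.

Scan both eyes before dosing, then measure thinning at the same several sites from day 14 onward. Record the saline eye's loss as a result in itself, and assign separate animals to vehicle alone. Select hosts whose loss from their own baseline clearly exceeds the change in those controls.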